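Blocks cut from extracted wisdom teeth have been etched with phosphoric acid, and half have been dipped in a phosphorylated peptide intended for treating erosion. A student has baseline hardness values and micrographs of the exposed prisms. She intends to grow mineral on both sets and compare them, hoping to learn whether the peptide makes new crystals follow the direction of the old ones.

Let s be the rate of coating-directed growth, and b the rate at which mineral accumulates regardless of the surface. In a simple model, after time t a coated block carries (s + b)t and a bare block carries bt. The directed fraction is s/(s + b).

Strong supersaturation probably makes b dominate through spontaneous precipitation, even with trace fluoride. That fraction then approaches zero, and both blocks look disordered although the peptide works. Because t cancels, waiting cannot help. She must first reduce b, so she should use artificial saliva and verify that bare and unmodified-peptide controls collect little mineral.

The directed thickness, st, must also become measurable. This calls for about six days at 37 °C with fresh medium daily, and an early look on day three.

Both routes can yield hydroxyapatite, so she needs cross-sections showing alignment continuous with the enamel, supported by hardness recovery, (treated − etched)/(sound − etched).

The mechanism is inferred. Running concentrated buffer alongside will show whether the medium matters for her peptide.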